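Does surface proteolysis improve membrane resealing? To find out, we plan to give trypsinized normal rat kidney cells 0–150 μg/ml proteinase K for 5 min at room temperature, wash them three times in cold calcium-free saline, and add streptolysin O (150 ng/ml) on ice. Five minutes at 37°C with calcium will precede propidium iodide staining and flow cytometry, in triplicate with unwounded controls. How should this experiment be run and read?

Dye exclusion reflects repair only if the cells were wounded, so could proteinase K reduce toxin binding? Streptolysin O depends on membrane cholesterol, which a protease does not remove, and three washes leave little enzyme to attack the toxin. Wounding should therefore be similar across doses.

Run the series as planned, including the usual calcium-free tubes at each dose, where resealing is blocked, to define the wounded fraction. Gate using the matching unwounded cells and subtract their background staining. Calculate resealing as one minus the ratio of the propidium-positive fraction with calcium to that without it. A dose-dependent rise in this value means that surface proteolysis improves resealing.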